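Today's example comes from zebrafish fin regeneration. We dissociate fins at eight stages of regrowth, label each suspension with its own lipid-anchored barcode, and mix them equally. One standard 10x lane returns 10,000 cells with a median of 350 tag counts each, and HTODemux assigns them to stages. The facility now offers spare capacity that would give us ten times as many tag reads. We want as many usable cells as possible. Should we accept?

Probably not. You might expect accuracy to level off at worst, but past an optimal depth, HTODemux and GMM-Demux can relabel more and more single cells as doublets. We could end up discarding cells we already had. About 100 tag counts per cell is usually enough, unless the library is noisy.

So call the existing counts with deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth better. Then get a doublet estimate that owes nothing to the tags. At 0.8% per thousand recovered cells, our lane holds 8% doublets. Seven in eight join different stages, so about 7% of barcodes should be flagged.

The evidence for this depth effect is narrow, and nobody can give you the optimum for fish. Subsample the tag reads to 1%, 10% and 50%, three times each, and run both callers on the same barcodes. Watch for doublet calls rising past 7% as you approach full depth.

Finally, check any replacement for too few doublets or too many unassigned cells. Default hashedDrops can leave good cells unlabelled, while hashSolo and hashedDrops with a lowered threshold can let doublets through.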